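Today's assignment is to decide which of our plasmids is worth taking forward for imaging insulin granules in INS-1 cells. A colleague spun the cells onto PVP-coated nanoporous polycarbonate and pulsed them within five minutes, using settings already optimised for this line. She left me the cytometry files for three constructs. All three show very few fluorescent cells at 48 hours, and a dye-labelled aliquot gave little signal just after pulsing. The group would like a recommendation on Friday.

A quick verdict would blame the constructs, or declare these cells too hard to transfect. Yet the weak immediate signal says that the DNA scarcely entered, so the constructs have not had a fair test.

What stands out is the five minutes on PVP. Centrifugation does not guarantee a seal, and INS-1 cells handled this fast receive very little plasmid on PVP or bare polycarbonate. Fibronectin seems no better, though that evidence is slight. Alumina improves delivery dramatically, probably because the cells attach sooner.

I will request about 12 nm of alumina, applied by atomic layer deposition at 90 °C, on membranes with 200 nm pores and about 0.6% porosity. I will repeat her run on both surfaces, spinning at 200g for one minute and preserving her delay and pulses. Immediate label will show entry, and clumping on spare membranes would support poor adhesion.

Only then will I rank the constructs, by expression and absolute counts 48 hours after reseeding equal numbers, alongside untreated cells and cells pulsed without DNA.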